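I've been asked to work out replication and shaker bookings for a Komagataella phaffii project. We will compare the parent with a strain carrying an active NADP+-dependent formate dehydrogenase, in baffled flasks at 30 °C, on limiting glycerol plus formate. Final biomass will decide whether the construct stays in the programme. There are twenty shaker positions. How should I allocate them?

Ten flasks per strain would give a precise difference, but a difference in what? Biomass sums everything that the construct does, good and bad. Where two effects oppose each other, more replicates just narrow the interval around their sum.

The good effect here is NADPH supply. The bad one could be reactive oxygen species (ROS), since formate obstructs the respiratory chain and surplus reducing power may spill onto oxygen. I could deliver a very convincing zero and get a useful construct dropped. For this yeast that is only a suspicion: the masking evidence is from Yarrowia, and results elsewhere point both ways.

Still, an enzyme that makes NADPH can raise ROS enough to wipe out its own gain, so my layout must test for it. I'll cross the two strains with two treatments, 10 mg/L butylated hydroxytoluene and matched acetone. Four independent clones per group take sixteen positions, leaving four for carbon-free controls. I'll book a short run first to check that the parent tolerates the dose, then time for repeated passages and ROS staining.

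My main statistic will be the treated engineered-to-parent ratio divided by the untreated one, with its confidence interval calculated on the log scale. I'll call the benefit masked only if that exceeds one and the treated engineered strain also beats the treated parent.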